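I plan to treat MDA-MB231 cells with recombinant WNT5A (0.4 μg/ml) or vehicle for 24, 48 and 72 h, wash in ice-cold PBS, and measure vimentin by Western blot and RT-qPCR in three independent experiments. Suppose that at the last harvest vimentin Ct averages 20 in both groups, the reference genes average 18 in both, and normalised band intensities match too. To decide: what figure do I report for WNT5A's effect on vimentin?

The calculation starts with ΔCt, which is 20 − 18 = 2 in each group. ΔΔCt is therefore zero, and relative expression is 2 to the power of zero, or 1.0. The matching reference Cts give no sign that normalisation is concealing a change, and a Ct of 20 is comfortably within the usual quantitative range.

One possible concern is that 72 hours is too short to shift these strongly mesenchymal cells. Vimentin protein is abundant and fairly stable, so it could lag behind a transcriptional response. However, three days is ample for an ordinary signalling response to reach the mRNA, and that has not moved either. Concealing a substantial transcriptional change would require the transcript to barely turn over or be diluted throughout treatment, which is unlikely. Reprogramming over weeks remains possible, but it would not alter the result for the exposure tested.

Another concern is that such an abundant protein can saturate a Western blot, making unequal amounts look alike. Bands should be quantified within the linear range, but the independent agreement from qPCR makes a large hidden difference unlikely.

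The figure to report is a fold change of 1.0 relative to vehicle, or 0% change, for both vimentin mRNA and protein at 72 hours, with confidence intervals from the three experiments to show how large an effect is excluded. Suitable wording is that recombinant WNT5A at 0.4 μg/ml produced no detectable change in vimentin expression in MDA-MB231 cells after 72 hours. The 24 and 48 hour results should be reported from their own measurements.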